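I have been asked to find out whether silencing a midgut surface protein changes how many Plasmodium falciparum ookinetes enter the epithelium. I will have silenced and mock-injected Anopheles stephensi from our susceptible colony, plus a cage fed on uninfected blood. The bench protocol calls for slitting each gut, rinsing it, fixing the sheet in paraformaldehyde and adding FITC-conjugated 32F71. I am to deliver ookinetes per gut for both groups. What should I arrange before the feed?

I need to start with what a zero would mean. In paraformaldehyde-fixed sheets, 32F71 fails to show ookinetes, even when the guts are heavily infected. I could end up with empty sheets and believe nothing had invaded. The uninfected cage won't help me there, as it will be blank regardless.

I know this comes from only one sheet protocol and one parasite strain. Perhaps the fixative changes the folded epitope, perhaps the antibody cannot get in, or perhaps autofluorescence hides it. With the cause open, I can't assume that any adjustment will cure it.

So I need a positive control. I will feed extra, untreated females from the susceptible colony on the same infectious blood. The silenced group won't do, since it may really lack invasion. At 24–32 hours I will take some of the extra females through the bench protocol unchanged, next to uninfected guts, and leave the rest for oocyst counts on day 10.

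If I see ookinetes within the epithelium and nothing in the uninfected guts, I can use sheets. If I see nothing and the survivors have many oocysts, the stain has failed. If the survivors are empty too, I haven't tested it and must feed again.

I also need counts that don't depend on that outcome. I will collect intact blood-fed guts from both experimental groups at several times from 24 to 48 hours, expecting most ookinetes at 24–32 hours. Each gut gets cut completely into 2 µm sections and stained with Giemsa. I will read every section at 400× and 1000×, track parasites between sections so none is counted twice, and keep separate totals for those inside the epithelium and those yet to enter.

Homogenates would be quicker, but they lose position, which is my whole question. I am booking the microtome, and my reported numbers will come from sections unless the sheet stain passes.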